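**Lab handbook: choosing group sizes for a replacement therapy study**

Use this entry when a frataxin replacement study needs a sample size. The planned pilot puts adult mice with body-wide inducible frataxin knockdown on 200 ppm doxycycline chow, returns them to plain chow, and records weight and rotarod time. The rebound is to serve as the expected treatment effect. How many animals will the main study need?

1. Keep the rebound out of the power calculation. These mice can regain weight and coordination with brain frataxin near a quarter of normal and little returning in heart or muscle. Plain chow also ends drug exposure, so the rebound may misstate what replacement delivers.
2. Blot cerebellum, cortex, heart, muscle and liver at first improvement, beside wild-type and continued-knockdown samples. Results differ between labs, and this shows whether function outruns protein here.
3. Add pilot groups that stay on doxycycline and receive shRNA-resistant frataxin, empty vector or vehicle at week 10. Improvement specific to the transgene shows that replacement is enough.
4. Start intravenous AAV8 at 0.5–1 × 10^14 vg/kg and measure expression, since a safe dose that normalizes brain frataxin is not established. Avoid 3 × 10^14 vg/kg, which overloads the heart and kills these mice.
5. Revisit delivery if there is no benefit, because the vector may miss critical cells.
6. Size the main study from the difference between transgene and empty vector, since that comparison matches the therapy.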